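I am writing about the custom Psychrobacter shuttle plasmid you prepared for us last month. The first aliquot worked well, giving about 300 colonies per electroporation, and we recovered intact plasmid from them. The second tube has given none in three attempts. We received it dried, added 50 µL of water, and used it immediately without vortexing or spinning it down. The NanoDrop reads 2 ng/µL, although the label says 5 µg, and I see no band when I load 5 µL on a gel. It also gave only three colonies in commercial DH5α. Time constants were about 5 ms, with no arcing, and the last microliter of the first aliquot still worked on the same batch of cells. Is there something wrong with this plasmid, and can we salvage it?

The second tube has far too little DNA in solution, and it may well be salvageable. Five micrograms in 50 µL should read 100 ng/µL and give a bright band, whereas 2 ng/µL is around the NanoDrop's detection limit. The poor DH5α result agrees, and your control with the first aliquot clears the cells and electroporator.

Most likely, the dried DNA is still on the wall or cap, since the tube was neither spun nor mixed. Otherwise, the pellet was lost on opening or the tube was underfilled. I would proceed as follows.

1. Spin the tube for a minute, then vortex briefly and invert it so that the liquid wets the walls and cap. If little remains, first top it up to about 30 µL with water or 10 mM Tris, pH 8.
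2. Warm it at 50 °C for 10 to 15 minutes, mix again and spin down. Leaving it overnight at 4 °C also helps a stubborn film dissolve.
3. Measure it again, by Qubit if possible, and run 2 µL on a gel. A reading near or above 100 ng/µL with a clear band means it was simply undissolved, and you can electroporate as before.
4. If it still reads only a few ng/µL, the DNA is effectively missing. Send us the tube's label details and your readings to request a replacement.

Meanwhile, you can make your own supply. Grow the three DH5α colonies under selection, miniprep them and check by digest or whole-plasmid sequencing, since so few colonies could be background. If none is right, transform DH5α with the intact plasmid you recovered from Psychrobacter. That recovered DNA may also electroporate especially well into the same Psychrobacter strain, because it already carries the host's methylation. Freeze a glycerol stock of a verified clone so that you no longer depend on a single tube.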